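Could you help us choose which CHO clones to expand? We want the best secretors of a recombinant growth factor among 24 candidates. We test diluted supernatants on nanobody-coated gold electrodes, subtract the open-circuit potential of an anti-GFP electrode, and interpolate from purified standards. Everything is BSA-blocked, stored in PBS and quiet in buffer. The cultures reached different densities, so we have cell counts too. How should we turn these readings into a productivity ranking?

Each number you have combines two surfaces' reactions to a mixture of product and host-cell proteins. Product binds the sensor, but other proteins can alter either electrode's potential simply through contact, then disappear in the rinse. BSA does not reliably prevent this, and buffer cannot reveal it. A rising control exaggerates negative binding shifts and shrinks positive ones. With specific signals on the order of ten millivolts, differing protein backgrounds could reorder your clones.

I would work in this order.

1. Examine the individual electrode traces. Expose spare controls to your complete standard range and to spent medium from nonproducing cells. If they hold within blank variation, you can omit the lysozyme below.
2. Otherwise, prepare fresh electrodes with 0.1% BSA in the coupling buffer, rinsing afterward in that buffer and 1× PBS.
3. Most importantly, **condition the entire set, sensors included, in 10 nM lysozyme in 1× PBS overnight at 4 °C**.
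4. Rinse in 1× PBS, rest them in blank sample buffer for 15 minutes at room temperature, and rinse and baseline in 0.001× PBS.
5. Give standards and supernatants 15 minutes at physiological ionic strength, always repeating that rinse and readout.
6. Repeat the first challenge with conditioned and unconditioned spares side by side. Require flat conditioned controls, a retained product response, and no sensor response to unrelated proteins. If lysozyme interferes, as it might with an acidic product, find another dilute protein blocker that meets those requirements.
7. Draw the detection boundary three standard deviations from the average protein-exposed control, in the direction product moves the sensor. Then subtract, interpolate from matrix-matched standards, and correct for dilution.
8. Divide the increase in product concentration by the time integral of viable cell density, and rank clones by that productivity.

The conditioning recipe rests on slim evidence, and complex samples can still move a treated control. Watch it for every supernatant, and remeasure affected clones before discarding any.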